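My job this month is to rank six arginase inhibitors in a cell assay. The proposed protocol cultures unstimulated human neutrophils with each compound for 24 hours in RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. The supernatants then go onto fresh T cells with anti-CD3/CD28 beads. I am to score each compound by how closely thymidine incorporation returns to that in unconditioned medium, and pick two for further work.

At 24 hours I would have no suppression to reverse. Although arginase activity is substantial by then, this supernatant already boosts proliferation, and blocking the enzyme adds nothing. Good compounds would look inactive.

I will condition for 72 hours at 2.5 million neutrophils/ml, where arginine depletion abolishes proliferation, and verify that window with vehicle cultures at 24, 48 and 72 hours. Each compound goes in at the start, over a range of doses. My reference will be 1 mM nor-NOHA, and a culture given 500 to 1,000 µM arginine from the outset will confirm the cause of suppression. Every dose also needs a cell-free counterpart, because the compounds reach the T cells too.

The scoring must change as well. Blocking arginase uncovers stimulation, so proliferation overshoots unconditioned medium, by around tenfold at 5 million neutrophils/ml. A return to baseline may be only partial rescue.

I will rank by the concentration that gets halfway from vehicle supernatant to the nor-NOHA reference, and advance the best two that leave T cells unaffected on their own.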